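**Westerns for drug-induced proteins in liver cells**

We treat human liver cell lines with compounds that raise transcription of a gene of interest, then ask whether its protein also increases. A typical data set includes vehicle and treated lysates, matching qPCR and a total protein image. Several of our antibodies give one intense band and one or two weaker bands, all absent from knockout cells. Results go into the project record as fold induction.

1. **Run a pilot to find which bands respond.** A knockout proves dependence on the gene, which does not guarantee a rise on induction. In mouse neurons after Cnr1 CRISPRa, the Immunogenes CB1 antibody's minor ~45 kDa band can increase two- to fivefold with its major ~33 kDa band unchanged. Experience across labs is mixed, so test your own target without assuming that the fainter or heavier band responds.
2. **Check every band against a lysate dilution series.** An intense band may look constant merely because it is saturated.
3. **Fix the readout, then confirm it in independent samples.** Picking the largest change afterward can select noise.
4. **Record one fold change per band, including unchanged bands.** Normalize to total protein, then divide by the same band's vehicle mean. Pooling masks induction: if a band holding 10% of the baseline signal triples and the rest stay level, the total gains only 20%.
5. **Corroborate with another antibody or an activity assay.** qPCR supports the direction of change but cannot predict its size at the protein level.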